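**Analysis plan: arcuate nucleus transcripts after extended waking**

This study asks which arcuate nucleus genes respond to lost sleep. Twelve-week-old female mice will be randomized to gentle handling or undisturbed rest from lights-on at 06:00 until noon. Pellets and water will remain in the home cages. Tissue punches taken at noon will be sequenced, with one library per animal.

We will first examine spillage-corrected intake and weight change from each mouse's two-day noon baseline. Deprivation can cost about 5% of body weight despite available food, letting hunger masquerade as sleep loss. Evidence is mixed across laboratories and needs checking in our females.

If weight declines, pair-feeding will not suffice. We will add undisturbed mice fasted to the same loss, verify that they sleep, and prioritize genes distinguishing deprived mice from both resting groups.

If intake increases, we will match it or remove food from both groups, still checking weight for a deficit.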